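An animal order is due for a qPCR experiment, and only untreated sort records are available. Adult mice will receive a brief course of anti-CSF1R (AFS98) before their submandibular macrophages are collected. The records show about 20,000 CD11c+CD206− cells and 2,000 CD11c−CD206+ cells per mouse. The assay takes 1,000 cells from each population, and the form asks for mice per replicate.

Budget for heavy loss of both populations, and finalize the order only after counting each in a pilot of your own regimen.

For each subset, calculate required cells × safety factor ÷ (untreated yield × retention), round up, and use the larger answer. Retentions of 0.05–0.2 are reasonable placeholders. With 0.05 and a safety factor of 1.5, CD11c+ cells require two mice and CD206+ cells require fifteen.

Next, dose a few mice with antibody or isotype. Divide treated by control cells per gland to obtain each retention, avoiding percentages of total macrophages. Examine IBA1 and CD206 staining in sections to rule out poor extraction. Should CD206+ retention prove to be 0.8, one mouse would cover that subset, leaving CD11c+ cells limiting at two.

A single depletion factor is unreliable because a shared developmental need for CSF1R does not guarantee equal sensitivity to brief blockade. CD11c+ cells drop markedly. CD206+ findings differ among labs, with relative sparing on lower intravenous doses and substantial loss on higher intraperitoneal doses. Neither dose nor route has been tested as the explanation.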